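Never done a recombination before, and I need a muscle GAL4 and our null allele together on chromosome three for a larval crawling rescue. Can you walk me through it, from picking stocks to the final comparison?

You will let the two chromosomes recombine in females, since males have no meiotic crossing over, then recover single recombinants over a balancer. Allow about three months at 25°C.

Mef2-GAL4 is a good third-chromosome muscle driver. Check its position relative to your gene, because 10 map units gives about 5% of chromosomes carrying both. If they are very close, use 24B-GAL4 or a driver on another chromosome. However, 24B is inserted in held out wings, a gene muscles need, so treat it as a second mutation that might alter your mutant's crawling. You also need a white-eyed TM3/TM6B stock carrying Tb, which is visible in larvae, and a UAS-cDNA, ideally on chromosome 2.

First, cross GAL4 virgins to null/TM6B males. Collect virgin daughters without a balancer and cross about 15 to the balancer males. Pick sons carrying TM6B and the driver's eye colour, which requires a white mutant background. Cross each singly to balancer virgins, using 30 to 50 males, or more for close loci. Once larvae appear, test each father by PCR for the null and GAL4, and discard the negative vials. Intercross coloured-eyed TM6B offspring to establish two or three independent lines. Confirm that each fails to complement the null and still drives UAS-GFP in muscle.

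Meanwhile, build UAS-cDNA; null/TM6B. Using a second null allele or a deficiency here avoids making background mutations homozygous. Cross this to your recombinant, and the non-Tubby larvae are your rescue animals, provided the UAS is homozygous. Compare them with driver-only mutants from the same recombinant line, UAS-only mutants and GAL4/+ larvae, adding GAL4 with UAS in a wild-type background to check for overexpression effects. If possible, include plain mutants to see whether the driver changes the phenotype.

Test 20 to 30 feeding third instars per genotype across three independent crosses, matching by stage since mutants may be delayed. Rinse them, allow a minute to settle on 1 to 2% agar, then film for two minutes at constant temperature and measure path length blind. Judge rescue against the driver-only mutants, because a driver that worsens crawling could leave improved larvae looking no better than driverless mutants. The UAS-only mutants check for leaky expression, and the GAL4/+ larvae show how complete the rescue is.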